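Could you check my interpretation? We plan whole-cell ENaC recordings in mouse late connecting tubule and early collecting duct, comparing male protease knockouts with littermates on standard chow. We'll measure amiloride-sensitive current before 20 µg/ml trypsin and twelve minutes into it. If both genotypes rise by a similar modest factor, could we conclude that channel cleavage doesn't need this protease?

Your design leaves a long blind stretch after the stimulus. Two groups can separate and come together again in such a gap, as one falls back or the other gains. Insect farmers meet this with self-heating feeds: boxes of larvae can differ greatly in temperature midway through rearing, yet match at harvest.

Twelve minutes is your harvest. Trypsin-stimulated current usually peaks within 3–5 minutes and then declines, probably through degradation, while this segment's current also rises spontaneously. A fading knockout response could therefore resemble a drifting wild type, and you would wrongly call the protease dispensable.

To make the comparison informative, take a fixed early reading and remove the drift. Run two-minute cycles of 4 µM amiloride from baseline until beyond five minutes of trypsin, checking that washout is complete. Express each cell's amiloride-sensitive current at +3 minutes relative to its value at −1 minute. Subtract the mean of that same ratio in mock-treated cells of the same genotype and segment, and compare those corrected values.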